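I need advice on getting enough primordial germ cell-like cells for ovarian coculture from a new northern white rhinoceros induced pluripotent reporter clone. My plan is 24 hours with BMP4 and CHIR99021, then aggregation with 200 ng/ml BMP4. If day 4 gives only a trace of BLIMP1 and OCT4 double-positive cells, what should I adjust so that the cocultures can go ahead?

Most people would raise the BMP4, but after your preinduction more can mean a lower germ cell percentage. To learn whether your clone behaves this way, aggregate one preinduced batch with zero, intermediate and 200 ng/ml BMP4. Never treat the zero wells as negative controls, since they may be your best. Compare day 4 percentages and yields (positive fraction × live cells per aggregate). If zero wins, confirm SOX17, TFAP2C and OCT4 staining, repeat and adopt it. If you cannot run the comparison, make omitting aggregate BMP4 your first adjustment.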